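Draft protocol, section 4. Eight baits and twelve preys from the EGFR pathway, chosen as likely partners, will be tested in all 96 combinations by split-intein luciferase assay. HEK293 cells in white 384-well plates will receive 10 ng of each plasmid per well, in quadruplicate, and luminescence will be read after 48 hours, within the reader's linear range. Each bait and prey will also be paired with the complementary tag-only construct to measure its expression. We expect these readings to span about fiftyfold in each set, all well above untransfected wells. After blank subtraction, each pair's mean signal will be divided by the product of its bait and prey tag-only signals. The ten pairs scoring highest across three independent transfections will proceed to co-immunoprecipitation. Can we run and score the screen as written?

The measurements themselves look sound. Your readings should be well above blank and within the reader's range, so neither noisy denominators nor detector saturation is a strong concern. The 96 quadruplicates fill a plate, pushing the controls onto another, but a common plate factor would rescale every score without changing the order. Tag-only signals also reflect tag accessibility as well as abundance, which is reasonable for estimating background.

I'm less comfortable dividing by their product. That assumes pair signal is proportional to both partners' abundance, which is sensible for chance encounters or weak binding. But you've chosen likely partners, and intein splicing is irreversible and has up to 48 hours to proceed. An efficient pair may use up much of its scarcer partner, after which extra amounts of the other add little light. A linear reader doesn't protect you from that.

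Would it be enough to change the shortlist? Take two equally good pairs, with both proteins in one expressed fifty times more strongly. Its denominator is 2,500 times larger. If signal follows the product, the scores match, but if it follows the limiting partner, signal rises only fiftyfold and that pair scores fifty times lower. We don't know which regime applies, so there is a real risk of promoting pairs for poor expression. Three transfections would reproduce that bias, and co-immunoprecipitation can't rescue good pairs left off the list. Simply dividing by the smaller control would assume the opposite regime, with no better justification.

I'd keep the assay but hold off fixing the score. First titrate bait and prey separately for a few positive pairs spanning the expression range, with matching tag-only wells and constant total DNA. Keep the product score if it stays steady across doses, and otherwise choose the ten by comparing pairs of similar expression. I'm confident this check is worth doing, though the size of any bias remains unknown.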